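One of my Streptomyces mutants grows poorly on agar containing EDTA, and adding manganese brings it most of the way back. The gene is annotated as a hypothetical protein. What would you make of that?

My best bet is that the mutant struggles to acquire manganese when it is scarce, so the protein could be a transporter component, an accessory factor or a regulator of uptake. The rescue doesn't prove that yet, because added manganese also occupies EDTA and can free up other metals. A defect in zinc or iron uptake is therefore the next candidate. After that, I'd consider an increased need for manganese, for instance to cope with oxidative stress, or a weak envelope that suffers when EDTA removes magnesium and calcium.

The quickest test is to spot tenfold dilutions of equal spore numbers of mutant and parent on plain agar, EDTA agar, and EDTA agar with manganese, zinc, iron, magnesium or calcium added separately. Use the lowest EDTA concentration that separates the strains, check the pH, and try each metal at roughly 10, 50 and 200 micromolar. Score daily for five days at 30 °C. Rescue by manganese alone, well below the EDTA concentration, would be persuasive. Zinc binds EDTA more tightly and can release manganese, so confirm ambiguous results in chelator-free defined liquid medium, measuring dry weight. Preculture and test with manganese, iron and zinc all omitted, then add each back at 1 micromolar, separately and together. If the parent barely grows, supply the smallest supplement that lets it. Omitting only manganese could hide the defect, because iron can sometimes relieve a manganese shortage, possibly by standing in for it in enzymes. That may not hold in Streptomyces, but don't rule out manganese just because iron also rescues.

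Meanwhile, complement the mutant with the gene and its native promoter on an integrating vector such as pSET152, alongside an empty vector control. If that fails, suspect an effect on downstream genes or a second mutation. Run the protein through HHpred, Foldseek and a membrane topology predictor, and look for conserved neighbours encoding metal transporters or Fur or DtxR family regulators.

If the phenotype complements, measure metals in washed mycelium by ICP-MS. Low manganese with normal zinc and iron supports an uptake defect, while normal manganese points towards its use, making peroxide and SDS sensitivity the next tests for oxidative and envelope problems. Pour each comparison from one batch of agar, since its trace metal content varies enough to shift the result.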